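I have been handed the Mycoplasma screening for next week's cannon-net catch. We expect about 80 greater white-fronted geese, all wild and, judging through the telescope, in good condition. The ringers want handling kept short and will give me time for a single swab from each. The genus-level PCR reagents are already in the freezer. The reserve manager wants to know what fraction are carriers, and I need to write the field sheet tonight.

My instinct says throat, but that comes from chickens. Goose mycoplasmas favour the cloaca, even in healthy wild birds. Most of this flock could test positive there while only a few throats do, and no PCR recovers what the swab missed.

So my sheet will specify a sterile synthetic swab, eased 1–2 cm into the vent and turned against the lining. I will report cloacal positives over birds tested. Evidence in live geese is thin, so I will ask to compare both sites in a few.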